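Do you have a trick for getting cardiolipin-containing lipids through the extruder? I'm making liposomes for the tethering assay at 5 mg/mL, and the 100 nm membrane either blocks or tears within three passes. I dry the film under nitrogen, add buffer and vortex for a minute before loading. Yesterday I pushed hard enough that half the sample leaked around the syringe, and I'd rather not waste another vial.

Your lipid is most likely underhydrated, as a minute of vortexing leaves large multilamellar clumps. Longer hydration followed by freeze-thawing usually fixes it.

- Dry a thin film, then give it at least an hour under vacuum to remove residual chloroform.
- Hydrate at 1 to 2 mg/mL for 30 to 60 minutes, vortexing occasionally. Leave out magnesium and calcium, which aggregate cardiolipin, until the assay.
- Hydrate and extrude at least 10 °C above the highest lipid transition temperature. Room temperature suits heart or tetraoleoyl cardiolipin, but tetramyristoyl needs about 60 °C.
- Freeze-thaw five to ten times between liquid nitrogen and warm water.
- Make 11 passes through 400 nm, then 21 through 100 nm, using fresh, wetted membranes and supports. An odd number leaves debris in the starting syringe.

Before risking lipid, pass buffer through the assembled extruder. If that leaks or resists, check the seals, needles and syringe barrels after yesterday's pressure, and make sure you haven't loaded a paper spacer with the membrane.

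Then try a small portion, which should turn from milky to translucent under gentle pressure. If it still resists, stop, bath sonicate for a few minutes and change the membrane.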